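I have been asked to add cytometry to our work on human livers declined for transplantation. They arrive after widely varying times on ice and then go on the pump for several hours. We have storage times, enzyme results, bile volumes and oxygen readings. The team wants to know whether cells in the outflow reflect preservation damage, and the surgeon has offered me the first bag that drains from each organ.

That bag would be enough if worse injury always meant more intact hepatocytes straight away. But in rats, the worst livers yield theirs late, and the early share can be much lower than after moderate injury. I could end up giving our poorest organs reassuring scores.

My main candidate will therefore be the mixed reservoir after the whole recirculation, drawn before any fresh flush. I will divert the initial drainage, fix run length and pressure limits, and concentrate and stain the cells within an hour using markers suitable for humans. I will record hepatocytes as a percentage of whole nucleated cells, along with both counts.

The rat evidence is sparse, and I cannot assume it transfers. I will accept the bag for a pilot and compare it with reservoir and final flush samples across the freshest, intermediate and most damaged organs available. A usable fraction must put those groups in order, rising with AST and falling with bile and oxygen uptake. Even then, I will have no threshold for accepting a donor liver.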